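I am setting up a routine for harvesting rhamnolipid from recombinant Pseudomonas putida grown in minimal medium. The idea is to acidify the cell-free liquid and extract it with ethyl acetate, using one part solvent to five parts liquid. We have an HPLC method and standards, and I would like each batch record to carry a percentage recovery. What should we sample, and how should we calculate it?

The usual calculation treats whatever has left the water as recovered, and here that badly overstates the harvest. For P. putida making mainly mono-rhamnolipid, this extraction nearly empties the water while roughly a third to three quarters of the product fails to arrive in the clear solvent.

Make the solvent your main sample. Reserve a little starting supernatant and take the remainder to pH 3. Add ethyl acetate at your 1:5 ratio, shake for 30 minutes at 250 rpm and room temperature, and centrifuge. You will find a layer between the liquids, the interphase. It is smaller at pH 3 than at pH 1, 6 or 8, but a loss of at least a third is still normal. Take off the clear solvent and store that layer.

Assay the starting liquid and both final phases by HPLC, and convert each to mass using its measured volume. On every batch record, enter recovery as 100 × mass in clear solvent ÷ starting mass, and hold the interphase until the balance is accounted for.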